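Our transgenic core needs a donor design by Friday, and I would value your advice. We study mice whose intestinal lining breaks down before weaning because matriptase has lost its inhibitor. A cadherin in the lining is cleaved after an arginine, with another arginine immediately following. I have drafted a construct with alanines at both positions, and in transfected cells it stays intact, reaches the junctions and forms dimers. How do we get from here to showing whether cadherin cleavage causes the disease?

Redraw the donor with one change, glutamine in place of the arginine just before the cut. Your double mutant could behave almost like a knockout and wreck the gut by itself, and nothing you saw in cells excludes that. One substitution may stop nearly all the excess cutting, so add another only if plenty remains.

Once you have homozygotes on a healthy background, follow survival, histology and gut permeability next to wild-type mice and mice lacking either the cadherin or intestinal matriptase. Abandon an allele that tracks cadherin loss. One that tracks matriptase loss hints that routine cleavage is required. Experience here is limited to one protein, and single mutants can be partly defective too.

Next, cross to your disease line and run intestinal samples together. With r as cleaved over intact cadherin, the share of excess cutting prevented is (r_disease − r_knockin) / (r_disease − r_healthy), where the knock-in also lacks the inhibitor.

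Look for rescue in pups too young to show the allele's own problems. If there is none, check cadherin levels and delete matriptase in that cross. Rescue without lower cleavage implicates a different matriptase action.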